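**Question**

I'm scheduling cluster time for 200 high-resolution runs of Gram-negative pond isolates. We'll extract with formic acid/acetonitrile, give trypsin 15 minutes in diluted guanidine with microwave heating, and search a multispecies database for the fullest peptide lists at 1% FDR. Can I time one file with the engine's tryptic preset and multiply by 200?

**Best answer**

That estimate assumes the preset admits what you want to find. Shortlisting by the usual pattern saves effort, but real exceptions never get examined. Prime-editing designers who scan only for Cas9's preferred motif can conclude that no suitable guide exists, while a usable one may sit beside a weaker motif.

Your preset shortlists by missed cleavages, usually two. A quarter-hour digest like yours can leave most peptides long and heavily miscleaved, so you'd be timing a search that loses over half the attainable identifications, and reserving too little for the larger one you need.

A limit of five typically delivers around 2.4 times the peptides. Choose it from the raw data, because the preset's output hides its omissions. For a few representative files, plot every fragmented precursor's neutral mass, allow roughly 6,000 Da, and expand length and charge ranges to fit. Run limits two through five at equal FDR, continuing if yields haven't levelled. Time the smallest limit near the plateau, and multiply that by 200.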